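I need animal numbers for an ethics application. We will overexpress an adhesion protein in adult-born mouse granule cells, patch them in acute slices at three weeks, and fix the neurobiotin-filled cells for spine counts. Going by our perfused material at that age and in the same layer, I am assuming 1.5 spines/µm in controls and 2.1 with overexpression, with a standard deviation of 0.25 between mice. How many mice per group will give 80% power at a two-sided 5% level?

Power the experiment for a difference of about 0.34 spines/µm, which means roughly ten mice per group. Immature granule cells filled in acute slices can show around 45% lower density than perfused cells, however bright the fill. The drop appears proportional, so your ratio of 1.4 should roughly survive while the absolute gap shrinks.

1. Multiply both means by 0.56, giving 0.84 and 1.18.
2. Use n ≈ 16 × SD²/difference². Keep the SD at 0.25, because the scatter may not shrink with the mean. This gives nine, and I would add one because the approximation runs low for small groups. Your unadjusted gap of 0.6 would suggest only three.
3. Request a contingency. The factor is thinly supported and could be 0.4 to 0.75, or further off with your protocol. At 0.4, the formula gives 18 per group.
4. Run a pilot with standardized slice timing, filling and fixation. Recalculate using its SD and its filled mean divided by the perfused mean.

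In the final analysis, compare overexpressing fills only with control fills.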